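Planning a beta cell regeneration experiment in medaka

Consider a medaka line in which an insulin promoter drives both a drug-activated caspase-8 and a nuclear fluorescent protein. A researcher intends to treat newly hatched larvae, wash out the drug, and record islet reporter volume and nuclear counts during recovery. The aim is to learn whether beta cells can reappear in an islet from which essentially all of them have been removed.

Choosing the youngest convenient larvae assumes that age makes no difference to killing. That assumption fails for zebrafish acinar cells, where ela3l-driven caspase-8 leaves around a twentieth of the tissue after treatment at 5–7 days post fertilization but virtually none after 7–9 days. Any such remnant could account for later regrowth. Whether waiting helps in medaka islets is unknown, so begin with a timing comparison.

Set the largest acceptable remnant in advance. Split one clutch among treatment at hatching, identical treatment after developmental proliferation has slowed, and vehicle controls for both ages. Allow the dead cells to clear, then divide each treated group's reporter volume by that of its age-matched controls. Count intact nuclei too, because glowing debris can inflate the volume.

If both windows leave too many cells, try a later start alongside a stronger dose or longer bath. If only the late window meets the limit, use it. If treatment at hatching already meets it, keep the original schedule.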